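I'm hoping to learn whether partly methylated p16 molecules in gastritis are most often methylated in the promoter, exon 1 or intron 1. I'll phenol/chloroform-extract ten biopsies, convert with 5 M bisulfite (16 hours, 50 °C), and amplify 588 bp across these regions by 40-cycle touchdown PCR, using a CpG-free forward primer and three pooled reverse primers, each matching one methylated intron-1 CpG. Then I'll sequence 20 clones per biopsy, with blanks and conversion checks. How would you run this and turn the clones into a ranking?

A regional ranking requires that a molecule's chance of being cloned does not depend on where it is methylated. Here, each reverse primer matches a methylated intron-1 CpG, so molecules methylated at one of those sites amplify preferentially. Molecules methylated only in the promoter or exon 1 are largely missed, and pooling three primers merely broadens the selection within intron 1. Some mismatched priming may occur over 40 cycles, but it will not restore representative sampling, and the primer overwrites the site it covers. The bias is large enough to reverse the answer: even if promoter-only molecules predominated, intron 1 could rank first. Blanks and conversion checks would look fine, and excluding the primer sites from scoring would not recover the missing molecules.

Template survival is a secondary concern. Sixteen hours in bisulfite fragments much of the DNA, so a 588-bp product from a small biopsy may derive from few molecules, and 20 clones may include repeated copies. This length is feasible with good DNA, but it calls for several independent PCRs per biopsy.

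As designed, the experiment will probably favour intron 1, and it can describe only molecules already methylated there. To obtain the intended ranking, replace the reverse pool with a CpG-free primer for the converted strand, or one degenerate at an unavoidable CpG near its 5′ end. Check recovery using known mixtures of methylated and unmethylated DNA, then clone from independent reactions and discard poorly converted sequences. Define partly methylated molecules in advance, and calculate for each the fraction of CpGs methylated in each region, excluding primer sites. Average these fractions within each biopsy and rank the regions by paired comparisons across the ten biopsies. Because most unselected clones may be unmethylated, 20 could yield only a few informative molecules, so plan on more clones or long-read amplicon sequencing.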